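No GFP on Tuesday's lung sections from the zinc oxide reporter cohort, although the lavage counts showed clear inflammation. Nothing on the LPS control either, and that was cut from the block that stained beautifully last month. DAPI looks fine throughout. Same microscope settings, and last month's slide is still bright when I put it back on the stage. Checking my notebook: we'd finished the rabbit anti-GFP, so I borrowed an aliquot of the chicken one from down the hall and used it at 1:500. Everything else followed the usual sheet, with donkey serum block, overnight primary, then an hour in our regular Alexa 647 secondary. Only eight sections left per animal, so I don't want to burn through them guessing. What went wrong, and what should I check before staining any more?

Almost certainly your regular secondary is anti-rabbit, which won't recognise the chicken primary. That would explain why the LPS control went blank too. Read the label on the tube, and if it says anti-rabbit, get an Alexa 647 anti-chicken IgY, ideally raised in donkey to match your block. The lab that lent you the primary probably has one.

You can probably rescue Tuesday's slides, since the chicken antibody should still be bound. Keep them at 4 °C and try the LPS slide first. Soak the coverslip off in PBS without prising it, wash three times for five minutes, reblock for 30 minutes, and apply the anti-chicken at 1:500 for an hour at room temperature. Alongside it, stain a fresh section from the LPS block and a no-primary control. If the rescued slide lights up, do the same for the rest. If only the fresh section works, repeat the primary on Tuesday's slides too.

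If both stay dark with the correct secondary, suspect the borrowed aliquot. Ask about its storage, working dilution and retrieval conditions, or reorder your rabbit antibody, which is also the better choice if you need to compare intensities with last month's staining. Leave the eight remaining sections per animal alone until the LPS control works again.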